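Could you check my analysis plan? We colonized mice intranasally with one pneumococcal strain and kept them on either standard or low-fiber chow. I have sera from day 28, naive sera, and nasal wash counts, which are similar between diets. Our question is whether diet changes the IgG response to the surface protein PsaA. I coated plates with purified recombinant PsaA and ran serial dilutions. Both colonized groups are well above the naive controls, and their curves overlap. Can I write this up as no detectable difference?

Yes, you can analyze these plates as planned. A null result after carriage deserves a second look when the coating is whole-cell lysate from mid-log broth. Pneumococci in the nose grow as aggregates and biofilms, so broth cells can be short of proteins the animal responded to. That can hide a group difference, and the remedy is to test biofilm and broth lysates side by side.

Your wells, however, contain purified PsaA, and your question concerns that protein alone. You set its amount when you coated the plate, so pneumococcal growth conditions cannot have left it underrepresented. Adding a lysate would only mix in antibodies to other antigens.

Subtract the blanks, fit each dilution curve, and calculate endpoint titers using one cutoff derived from the naive sera. Compare log titers between diets, accounting for shared cages, and report the ratio of geometric means with its confidence interval. Include the nasal counts as evidence of comparable exposure. If the analysis agrees with the overlapping curves, state that you detected no effect of diet on anti-PsaA IgG.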